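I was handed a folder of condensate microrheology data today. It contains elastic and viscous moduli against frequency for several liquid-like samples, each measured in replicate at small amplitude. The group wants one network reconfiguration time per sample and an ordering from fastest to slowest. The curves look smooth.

My main concern is that every number should describe the same physical process. Inverting the frequency where G′ equals G″ won't guarantee that. It is exact for one Maxwell mode, but if a faster conformational mode has more than about a quarter of the network mode's viscosity, the answer sits closer to the fast time. I could end up ranking chain motion in one sample against network rearrangement in another.

So I'll fit both moduli at once, with ω in rad/s and two terms in each sum:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

The viscosities ηᵢ and times τᵢ must be shared and nonnegative. I'll minimize log residuals from several starting points and accept a simpler model if the residuals and an information criterion support it.

The longer time, τ₁, sets the ordering, with τ₀ and η₀/η₁ listed beside it. Resampling the replicates will show which differences are resolved. Any sample whose 1/τ₁ falls below the measured frequencies needs a slower sweep before I place it.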